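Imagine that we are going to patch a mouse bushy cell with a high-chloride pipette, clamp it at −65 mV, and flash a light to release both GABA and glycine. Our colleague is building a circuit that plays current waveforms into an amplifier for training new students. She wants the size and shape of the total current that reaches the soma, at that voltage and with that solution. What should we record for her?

We should record at −65 mV and nowhere else.

You may hesitate, because these are the cells in which GABA-A and glycine currents can reverse at different voltages. That matters when you turn amplitudes into a claim about which receptor provides more conductance. A receptor near its reversal passes little current however many channels open. Different labs get different results on that separation, so for such a claim you would check both reversals yourself.

But listen to what she asked for. She wants the total somatic current under exactly our recording conditions. Driving force is part of that quantity. If one receptor contributes almost nothing at −65 mV, or even opposes the other, a faithful waveform should include that.

So let the recording settle, block excitation, and keep an eye on series resistance. Deliver identical, well-spaced flashes, subtract the baseline before each one, and average the sweeps. Measure the peak and the time course, label the trace with the voltage and solutions, and send it to her.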